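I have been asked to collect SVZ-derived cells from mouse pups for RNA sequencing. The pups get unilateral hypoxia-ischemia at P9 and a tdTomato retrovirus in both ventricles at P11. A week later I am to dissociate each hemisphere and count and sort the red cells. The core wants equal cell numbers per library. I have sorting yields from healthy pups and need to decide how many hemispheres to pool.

A conventional retrovirus marks only the cells it can reach while they are dividing, so my yield depends on who is cycling at P11. That mostly means progenitors, and the insult will have just killed many of them. Stem cells may be expanding, but there are few to begin with. Pooling according to healthy yields would probably leave my injured libraries short.

The evidence is thin and comes from rats injured younger, so I must check it in our mice. I will count red cells in a few pups 48 hours after injection and take R as injured over contralateral. I will repeat that with a trial sort at one week, because later death could widen the gap. Each injured pool then needs about 1/R times as many hemispheres. If three control hemispheres suffice and R is 0.6, I need five. Hypoxia-only littermates will test my baseline.

Equal library inputs will hide the difference in totals, so I will record every yield. Before calling any cell type more numerous, I will multiply its injured-to-contralateral ratio of shares by the R at sorting.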